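A tube of cattle blood refrigerated from morning until evening yields neutrophils with a weakened oxidative burst. These white cells begin dying within hours, even when chilled, so a delay can make a healthy animal's defences look poor.

Medicago roots bathed in the chitin fragment CO8 cut it into weaker pieces within minutes, and so seem less sensitive than they are. Adding a chitinase inhibitor slows the loss and changes their apparent sensitivity.

Both measurements reflect how much survives a wait, and the roots show that an additive can alter the amount.

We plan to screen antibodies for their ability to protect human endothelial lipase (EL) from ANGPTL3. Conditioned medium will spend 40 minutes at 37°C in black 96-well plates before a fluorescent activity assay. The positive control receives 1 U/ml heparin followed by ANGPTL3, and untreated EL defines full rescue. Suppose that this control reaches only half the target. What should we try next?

The control and its reference sit warm in different mixtures, so any difference in spontaneous loss will enter the score.

| Role | Blood | Roots | Screen |
|---|---|---|---|
| Perishable item | Neutrophils | CO8 | Active EL |
| Wait | Refrigeration | Exposure | Preincubation |
| False reading | Weak defences | Low sensitivity | Poor rescue |

Only the pattern is shared. For unknown reasons, this dose of heparin cuts soluble EL's half-life at 37°C from roughly 25 minutes to 15 while preventing ANGPTL3 inhibition. At 40 minutes, that leaves about 16% against 33%, so complete protection looks like half rescue.

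Before raising the dose, give heparin a baseline of its own. Run EL alone, with heparin, with ANGPTL3 and with both, sampling at 0, 5, 10, 20, 30 and 40 minutes, since the quoted half-lives rest on little evidence. If protection is complete, the two heparin curves should overlap below untreated EL. In the screen, score the positive control against heparin-only wells incubated equally long.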